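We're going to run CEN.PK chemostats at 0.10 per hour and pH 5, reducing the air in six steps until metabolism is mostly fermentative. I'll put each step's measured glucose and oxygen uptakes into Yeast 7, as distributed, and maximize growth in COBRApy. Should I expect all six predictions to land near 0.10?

Those measurements fix what enters the cell but leave the solver free inside it. When a supply becomes limiting, any unrealistic internal cycle that compensates will be drawn into the solution, however accurate the inputs are.

In Yeast 7, such a cycle runs through mitochondrial aspartate transport and probably provides energy without respiration. Expect reasonable agreement with plentiful air, then predictions above 0.10 as the glucose-to-oxygen ratio climbs. It would be easy to blame your cells for growing inefficiently.

The reaction involved, r_1117, has no known support as modeled, so give it bounds of (0, 0) at all six steps. Plot the prediction minus 0.10 against the uptake ratio, with and without that change. The upward bend should flatten while the early steps barely shift. If a bend remains, run parsimonious flux balance analysis on the worst step and trace loops carrying far more flux than glucose uptake. Leave ATP maintenance alone until you have checked their reactions.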